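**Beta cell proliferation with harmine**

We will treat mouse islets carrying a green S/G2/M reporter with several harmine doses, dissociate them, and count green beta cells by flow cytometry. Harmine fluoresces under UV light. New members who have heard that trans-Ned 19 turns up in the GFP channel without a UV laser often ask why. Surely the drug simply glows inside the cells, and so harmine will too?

A hasty count would score any resting cells brightened past the vehicle gate as proliferating. Trans-Ned 19 does brighten mouse CD4+ T cells. Drug fluorescence is the best guess, but the cells' own autofluorescence could be rising instead. Neither explanation settles what harmine will do.

1. Process reporter-free islets with vehicle or top-dose harmine, to reveal signal unrelated to the reporter.
2. Apply the vehicle gate to both, to expose shifts or extra crossings.
3. If they agree, share that gate. Otherwise, gate each dose on equally dosed reporter-free cells, which should help limit miscounting.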